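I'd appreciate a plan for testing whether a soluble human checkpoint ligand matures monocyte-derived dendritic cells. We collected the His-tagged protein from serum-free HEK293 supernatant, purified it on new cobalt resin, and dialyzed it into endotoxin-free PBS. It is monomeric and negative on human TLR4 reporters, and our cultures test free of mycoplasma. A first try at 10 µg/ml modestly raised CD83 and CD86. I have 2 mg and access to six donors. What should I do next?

Go straight to a controlled dose response with the protein you have. A negative TLR4 result can mislead when protein comes from E. coli, including lipid IVA strains, because other bacterial stimulants can copurify. Those preparations call for polymyxin B resin and a check on CD14-rich monocytic reporters. Yours came from HEK293 cells and was purified on new resin, so there was no bacterial host to contribute them, and that cleanup is unnecessary.

1. Sterile-filter the protein, measure its concentration, and freeze single-use aliquots. Continue using endotoxin-free buffers and plastics.
2. Differentiate each donor's monocytes with GM-CSF and IL-4 for five to six days. Confirm that the cells are viable and still immature, with little CD83.
3. Plate equal cell numbers in duplicate and add the ligand at 0.3, 1, 3, 10 and 30 µg/ml. Keep the volume of added buffer constant across wells.
4. Include buffer alone, LPS as a positive control, and an irrelevant His-tagged protein made in the same cells and purified in the same way.
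5. Incubate for the same period as in your first try. Block Fc receptors, then stain for CD83, CD86 and HLA-DR, with a viability dye. Save the supernatants for cytokine measurements.
6. Gate on live single cells and record median fluorescence and the percentage positive for CD83. Keep instrument settings consistent between donors.
7. Average the duplicates and treat each donor as one replicate. Make the paired comparison with the irrelevant protein at 10 µg/ml your primary test, and show every donor's curve.

A dose-dependent rise across donors that the control protein does not produce supports an effect of the ligand. If its receptor is known, follow up with a blocking antibody and an isotype control.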